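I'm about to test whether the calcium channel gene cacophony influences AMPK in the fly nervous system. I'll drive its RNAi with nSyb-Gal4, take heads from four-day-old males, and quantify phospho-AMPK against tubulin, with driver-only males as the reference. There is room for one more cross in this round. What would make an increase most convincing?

Most people would add a second cacophony hairpin, but both lines could rise for the same irrelevant reason. Under nSyb-Gal4, even a hairpin without a fly target lifts phospho-AMPK in young male heads about twofold or more, and driver-only flies cannot show that.

Spend your spare cross on nSyb-Gal4 with a non-targeting hairpin, ideally in your RNAi line's background. Run those heads on the same gels and compare the knockdown directly with them. Matching signals leave the question open, so name cacophony as the cause only if its knockdown is clearly higher.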